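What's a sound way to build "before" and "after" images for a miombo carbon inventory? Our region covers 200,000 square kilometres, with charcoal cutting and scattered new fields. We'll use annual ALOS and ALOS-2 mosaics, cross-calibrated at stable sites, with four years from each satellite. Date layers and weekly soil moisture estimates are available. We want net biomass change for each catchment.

Best answer: The change of satellite is what most people would query, but your cross-calibration already addresses it.

One overall calibration, though, can't reconcile the pieces within a dataset that was collected bit by bit. Each piece carries the conditions of its own day, plus whatever was done to make it fit. Knowing the conditions alone may then tell you little about its error.

Your pieces are orbital paths. Catchments imaged on wetter days in the later period will typically look like carbon sinks, and those with wetter early images like sources. A plain mean only waters this down.

It is tempting to regress on your moisture estimates, but stripes in these mosaics can be only weakly connected with soil moisture, probably partly because the provider has already modified the paths. I'd screen them this way, although the gain in accuracy hasn't been quantified. At one hectare, calculate annual percentage change in linear power for all 16 early–late pairs. Take a 240 by 90 km window and segment each map by days between acquisitions. For each segment, find both outer quartiles of change and the fraction of pixels above 10 Mg C/ha that exceed the all-pair median. Flag it if any of these lies outside the window's 10th–90th percentiles. Move the window by thirds, and mask areas flagged more than half the time. Finally, composite each period, weighting every year by its surviving pairs at that pixel.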